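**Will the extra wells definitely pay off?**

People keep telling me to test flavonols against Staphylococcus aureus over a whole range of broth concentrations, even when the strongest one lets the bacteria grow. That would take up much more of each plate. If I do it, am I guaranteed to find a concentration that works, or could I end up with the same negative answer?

**Best answer:** No, you aren't guaranteed a hit. Kaempferol, for instance, fails to stop some clinical isolates anywhere in the usual range. The series is still the way to find activity that a high dose hides. In reference-strain broth cultures, kaempferol, quercetin and galangin prevent growth at their minimum inhibitory concentration (MIC), yet turbidity reappears at two to four times that dose. Myricetin doesn't reverse like this, and labs get different results even with the same compound, so check yours on your own strain.

Use triplicate twofold dilutions covering 8–512 µg/mL, with constant DMSO and both growth and solvent controls. Keep the top end, since quercetin can need about 300 µg/mL. After 20–24 hours at 37 °C, read all the wells and subtract a bacteria-free compound blank for each dose. Confirm any loss of inhibition at higher doses by counting colonies.

Report the lowest dose that blocks growth and any above it that don't. If everything grows, write "MIC > 512 µg/mL" and state the range.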